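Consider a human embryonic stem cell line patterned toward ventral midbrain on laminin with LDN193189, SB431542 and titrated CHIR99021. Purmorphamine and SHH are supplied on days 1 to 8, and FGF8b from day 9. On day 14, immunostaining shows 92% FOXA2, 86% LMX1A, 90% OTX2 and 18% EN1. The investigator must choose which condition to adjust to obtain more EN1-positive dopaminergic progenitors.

The telling detail is that purmorphamine ends on day 8. FOXA2 becomes abundant before Hedgehog stimulation has completed its work, so early withdrawal belongs beside WNT and FGF8 as a possible cause. Longer treatment can lift EN1 considerably while leaving the other percentages unchanged.

Because the evidence is narrow, the investigator should compare day 8 withdrawal with continuous 2 µM purmorphamine in at least three otherwise identical differentiations, all fixed on day 14. The better schedule consistently yields more EN1/LMX1A double-positive cells among all nuclei without sacrificing FOXA2 or OTX2.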